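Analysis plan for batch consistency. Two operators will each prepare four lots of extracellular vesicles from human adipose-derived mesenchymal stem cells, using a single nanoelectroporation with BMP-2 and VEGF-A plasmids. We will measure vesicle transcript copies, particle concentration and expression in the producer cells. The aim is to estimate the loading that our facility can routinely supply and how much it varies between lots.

The primary outcome will be mRNA copies per particle in medium collected from 0 to 16 h after poration. In these cells, vesicle mRNA peaks near 8 h and then falls steeply, whereas release peaks near 12 h and cellular mRNA persists at high levels beyond a day. A 24 h collection would add poorly loaded particles and depress the outcome. Producer expression and particle concentration will therefore neither trigger harvest nor serve as evidence of loading. Both operators will begin collection immediately after poration and end every lot at 16 h.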